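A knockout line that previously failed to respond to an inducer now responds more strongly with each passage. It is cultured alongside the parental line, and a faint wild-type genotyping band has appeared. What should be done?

Treat this as contamination with parental cells that are outgrowing the knockout. Stop using the culture, thaw the earliest knockout vial, and confirm its genotype, protein loss and lack of response.

Genotype early and current passages alongside parental DNA and a no-template control. A strengthening wild-type band with a clean blank supports takeover, and PCR contamination wouldn't explain the returning response. If early stocks also carry the band, the original clone was probably mixed. Reversion is much less likely, and sequencing the locus will help identify it. STR profiling won't separate a knockout from its parent.

If no clean stock exists, single-cell clone and validate two or three clones. From then on, handle the lines separately with dedicated media, knockout first, and repeat experiments done since the last clean genotype.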